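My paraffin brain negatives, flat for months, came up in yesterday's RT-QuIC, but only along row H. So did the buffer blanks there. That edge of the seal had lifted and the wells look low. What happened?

Almost certainly row H evaporated under the lifted seal. That concentrates the salt and substrate and leaves protein drying on the well walls, which promotes spontaneous aggregation. The buffer blanks came up too, so your paraffin negatives are very unlikely to be at fault.

Treat row H as invalid and repeat its samples. The other rows are usable if their volumes and controls look normal, though I'd check row G closely and rerun the plate if those were your only negatives.

For the repeat:

1. Make sure the plate rim is dry, since stray droplets stop the adhesive from gripping.
2. Press a fresh seal down with an applicator, going over every edge and corner. If it lifts again, try a new batch or a heat seal.
3. Check that the plate sits flat and nothing catches the film during shaking.
4. Put the same negatives and blanks in both row H and the interior. If the edge still dries, fill the outer wells with buffer and use the inner 60.

Flat wells on that run will settle it. If they react despite full volumes, suspect stray seed, and use fresh buffer and newly prepared negatives. Since the seal opened during shaking, clean the plate carrier with your instrument's approved prion decontamination procedure before reusing it.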